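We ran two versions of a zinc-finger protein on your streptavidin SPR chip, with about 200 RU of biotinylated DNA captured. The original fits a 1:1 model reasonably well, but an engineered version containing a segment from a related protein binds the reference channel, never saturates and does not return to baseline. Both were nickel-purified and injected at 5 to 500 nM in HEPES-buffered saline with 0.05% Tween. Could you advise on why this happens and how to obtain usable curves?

The new segment most likely causes nonspecific electrostatic binding, although aggregation from poor folding can look similar.

1. Inject 100 nM protein in 150, 300 and 500 mM NaCl. If reference binding falls, use the lowest effective concentration, adding 50 µg/ml competitor DNA to samples if needed.
2. If it persists, check for aggregates by size exclusion and use fresh monomer. Include 10 µM zinc chloride and 0.5 mM TCEP, without EDTA, to maintain folding.
3. Clear residual protein with 30 to 60 second pulses of 1 M NaCl, confirm that the original still binds, and try 0.5 to 100 nM with scrambled DNA on the reference.

Please compare both proteins in identical buffer, since salt and competitor alter measured affinity. If sticking continues, fluorescence anisotropy avoids the surface altogether.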